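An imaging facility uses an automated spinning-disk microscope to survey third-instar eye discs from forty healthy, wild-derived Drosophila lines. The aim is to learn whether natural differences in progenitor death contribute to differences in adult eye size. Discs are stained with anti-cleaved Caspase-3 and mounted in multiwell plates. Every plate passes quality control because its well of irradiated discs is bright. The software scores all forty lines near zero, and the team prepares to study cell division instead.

**1. Do the bright wells validate the low scores?**

No. Caspase-3 staining can show induced death while missing normal apoptosis, whichever microscope is used.

**2. What should the team do first?**

They should stain untreated siblings with anti-cleaved Dcp-1, starting at 1:200, and measure the positive fraction of pixels anterior to the furrow, where a band of dying progenitors may emerge.

**3. Must that band appear?**

No. Findings differ inexplicably between laboratories, so the team must check its own lines. Blank staining would mean little was detected, without proving death absent.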